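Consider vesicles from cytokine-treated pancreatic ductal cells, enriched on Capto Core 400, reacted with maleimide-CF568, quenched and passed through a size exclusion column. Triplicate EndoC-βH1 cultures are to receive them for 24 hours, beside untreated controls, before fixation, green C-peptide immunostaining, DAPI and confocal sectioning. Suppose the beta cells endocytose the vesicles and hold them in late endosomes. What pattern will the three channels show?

The red signal depends on where the dye is attached. Maleimide reacts covalently with accessible thiols on vesicle proteins, so the label should travel with those proteins into the cell and remain in place through aldehyde fixation and permeabilisation. CF568 also stays fluorescent at late endosomal pH.

Leftover free dye could in principle label the cell surface or enter by fluid-phase uptake, which would itself produce endosomal dots. To change the reading, it would have to survive purification in amounts rivalling the vesicle-bound label. Here quenching removes its reactivity, and size exclusion readily separates a dye of roughly one kilodalton from particles tens to hundreds of nanometres across. CF568 is also hydrophilic and has little tendency to form the vesicle-sized aggregates associated with lipophilic membrane stains. Any remaining trace would be diluted in medium and largely washed away, so it should contribute little.

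Labelled soluble proteins could also be endocytosed, but Capto Core 400 captures most smaller proteins before labelling, and the size exclusion column depletes them again. They are unlikely to dominate.

The treated cultures should therefore show blue DAPI-stained nuclei, granular green C-peptide staining throughout the cytoplasm, and discrete red puncta within that cytoplasm, often concentrated near the nucleus. Each red punctum will generally represent an endosome containing several vesicles. Confocal sections and orthogonal views should place the puncta inside the green cell bodies and outside the nuclei, without a continuous red surface rim. Red and green should be interspersed but largely distinct, since late endosomes and insulin granules are different compartments, with occasional yellow where they lie too close to resolve. Untreated controls should show the same blue and green pattern with only background in red.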